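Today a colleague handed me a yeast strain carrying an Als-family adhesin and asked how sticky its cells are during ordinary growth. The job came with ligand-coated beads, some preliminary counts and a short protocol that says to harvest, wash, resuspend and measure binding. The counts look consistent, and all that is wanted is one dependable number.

My concern is the harvest. Als proteins are switched on by force, so I could create the stickiness I am meant to observe. Skipping the vortexer would not save me, since pelleting and gently resuspending just once can push binding toward double.

I will therefore buffer the growth medium and use the culture itself as my sample. Density can come from a separate portion that I throw away. After a light swirl, I will ease 1 mL into each tube, add a bead for every ten cells, and hold shaking to 170 rpm and ten minutes so that the assay adds little activation.

That estimate of the artifact rests on a single Als5p strain, and mine may differ. From two cultures, I will run triplicates of untouched cells, spun and resuspended cells, and cells that are also vortexed, all in the same medium. My colleague gets the untouched value.

If someone insists on another buffer, the transfer must first leave binding unchanged when performed with the culture's own medium. I cannot assume that resting undoes a spin.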